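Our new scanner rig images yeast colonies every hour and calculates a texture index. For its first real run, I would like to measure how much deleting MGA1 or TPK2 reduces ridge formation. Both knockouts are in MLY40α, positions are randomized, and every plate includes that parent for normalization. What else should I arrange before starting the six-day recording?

Arrange new strains. MLY40α contains a truncating RIM15 mutation, 1216G>T, that leaves ridges nearly normal but sharply amplifies both of these otherwise weak deletions. Normalizing to the parent leaves that interaction in your curves, however precise the scanner.

Sequence RIM15 in MLY41a, the partner without this mutation, then rebuild both knockouts there and normalize to it. Record your present knockouts as double mutants. If you need MATα, repair the allele, verify the repair and use a repaired MATα reference, since that mating type is independently a little less structured.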